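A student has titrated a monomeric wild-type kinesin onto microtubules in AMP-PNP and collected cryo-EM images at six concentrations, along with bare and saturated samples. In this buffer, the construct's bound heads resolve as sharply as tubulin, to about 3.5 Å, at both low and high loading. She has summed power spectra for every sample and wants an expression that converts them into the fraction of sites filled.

Binding sites repeat every 80 Å. If a fraction f is filled, the motors contribute a Fourier amplitude proportional to f at that spacing. A head displaced axially by z shifts its phase by 2πz/80. Averaging over Gaussian displacements of RMS size σ multiplies the amplitude by exp(−2π²σ²/80²). Squaring gives the layer line intensity:

I ∝ f² × exp(−4π²σ²/80²).

When a mutation or nucleotide lets bound heads wobble, the exponential shrinks and mimics lost occupancy. Coverage must then come from real-space motor density, backed by co-sedimentation.

Here, however, the heads resolve as sharply as tubulin at both ends of the titration, so σ is small. Even 3 Å would cost only about 5% of the intensity, and a shared factor cancels against the saturated sample. The ordinary layer line reading therefore holds.

She should measure background-subtracted intensities from equal numbers of segments with matched imaging and protofilament number. Treating tubulin's faint contribution as a baseline gives

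f ≈ √[(I − I_bare)/(I_saturated − I_bare)].

She can plot this directly against concentration.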